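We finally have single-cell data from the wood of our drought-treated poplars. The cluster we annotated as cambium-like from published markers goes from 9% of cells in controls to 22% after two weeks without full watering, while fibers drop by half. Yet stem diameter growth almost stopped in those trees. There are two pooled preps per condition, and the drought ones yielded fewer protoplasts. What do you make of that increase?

I wouldn't read it as cambial expansion. Most likely those cells make up a larger share because you recovered fewer of everything else, and they may not be cambium. With growth nearly stopped, I'd expect a narrower, quieter cambium, although stem shrinkage under drought can mask some growth.

There are three explanations worth considering, likeliest first:

1. The denominator changed. Drought leaves fewer young, expanding xylem cells, and thick-walled fibers release protoplasts poorly. An unchanged population would go from 9% to 22% if total recovery fell to about 40% of control. Multiply each fraction by its prep's yield, ideally per area of stem digested, for a rough check. Also recalculate without fibers to see how much they explain.
2. The cluster contains other cells. If you peeled the stems, most initials probably left with the bark, and it could be ray parenchyma even in controls. Rays can express WOX4, PXY and PIN1, and stay alive when growth stops. This mix-up isn't universal, so compare the control cluster with whole transcriptomes of microdissected poplar rays, vessels and fibers. A ray match with photosynthesis or storage genes would argue for relabeling, even with strong WOX4 and PXY. Stressed parenchyma or stalled derivatives can also lose their differentiation markers and look cambium-like. Subcluster without integration, then map drought cells onto a control reference with ABA, dehydration and protoplasting genes excluded.
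3. Undifferentiated cells really have accumulated, because differentiation slowed before division did. That predicts extra thin-walled cell layers in the cambial zone, even if histones and cyclins are now low.

Check the yields and markers today, but let anatomy decide. Cut cross sections at the same height from five or six trees per condition, stain with toluidine blue, and count cambial, expanding and wall-thickening cells along about ten radial files per tree. The same or fewer cambial layers with a reduced expansion zone fits the first two explanations, while extra layers support the third. If the cluster's identity remains doubtful, add an in situ for one of its markers, using tangential sections to see whether it follows rays. If you saved no stems, a small repeat drought for histology is worth more than further sequencing.

With two pools per condition, show all four values without leaning on a p-value, and describe the result for now as a higher proportion of this cluster among recovered protoplasts, with its identity provisional.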